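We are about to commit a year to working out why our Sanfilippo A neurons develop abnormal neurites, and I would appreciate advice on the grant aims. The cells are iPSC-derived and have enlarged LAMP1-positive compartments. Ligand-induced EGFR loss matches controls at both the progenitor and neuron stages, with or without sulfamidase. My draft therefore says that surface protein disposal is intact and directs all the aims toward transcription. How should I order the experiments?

Start by testing the premise of those aims. A receptor must be internalized, sorted and delivered before it is digested, and receptors take different routes. Normal EGFR loss therefore leaves other cargo untested, however often you repeat it.

Add CAR, the coxsackievirus and adenovirus receptor, whose uptake requires lipid rafts. Compare control, patient and sulfamidase-treated patient cultures as differentiated neurons, because progenitors can look normal even when neurons fail.

Give parallel wells 200 ng/mL of EGF or recombinant canine adenovirus type 2 fiber knob for 15 minutes at 4°C, then chase without ligand at 37°C. Follow EGFR for 24 hours and CAR initially for 2 hours, extending this if controls show little loss. From immunoblots, calculate 100 × (receptor/actin at time t) ÷ (receptor/actin at baseline).

Should CAR alone persist, add an aim on cargo-selective endolysosomal failure and its response to enzyme. Use surface labeling and LAMP1 costaining to locate the block. The precedent is narrow and comes from another storage disorder, with entry route an unproven explanation, so let this pilot decide.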